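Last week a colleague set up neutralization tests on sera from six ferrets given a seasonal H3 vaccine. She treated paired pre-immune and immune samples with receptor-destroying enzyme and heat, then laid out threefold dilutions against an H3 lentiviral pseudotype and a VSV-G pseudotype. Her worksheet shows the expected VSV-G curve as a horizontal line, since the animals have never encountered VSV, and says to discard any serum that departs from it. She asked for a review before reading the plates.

The discard rule could cost her good samples. Serum from ferrets can neutralize VSV-G without any exposure to VSV, and that activity can survive both heat and enzyme treatment. Her control may therefore dip in concentrated serum and recover on dilution even if the preparation was faultless.

She should suspend the rule and pilot RdPro, a modified RD114 envelope, beside VSV-G. Several serum pairs should go through the whole dilution series with her usual cells, backbone and treatment. For each virus, percent infectivity is 100 × (serum signal − background) / (no-serum signal − background). A usable control remains near 100%, within the scatter of no-serum replicates, and shows no dose response. RdPro must pass too, because the evidence favoring it is slight. Only then should she draw expected curves.

If VSV-G drops, RdPro holds steady and pre-immune serum spares H3, the H3 titers stand. A drop in both controls calls for checking cytotoxicity or general inhibition. Pre-immune activity against H3 calls for checking residual inhibitors or earlier exposure.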